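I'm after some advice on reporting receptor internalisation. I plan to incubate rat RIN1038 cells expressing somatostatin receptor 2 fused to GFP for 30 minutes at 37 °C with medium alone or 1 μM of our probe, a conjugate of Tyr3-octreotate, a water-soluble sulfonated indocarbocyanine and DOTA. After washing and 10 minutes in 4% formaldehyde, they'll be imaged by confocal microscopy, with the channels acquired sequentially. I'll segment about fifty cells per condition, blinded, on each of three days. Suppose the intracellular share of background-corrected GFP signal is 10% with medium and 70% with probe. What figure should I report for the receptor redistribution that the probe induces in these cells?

The subtraction is simple, so I want to know whether anything besides receptor trafficking could move the GFP share that far. I'll start with the probe. Could it be toxic, making cells round up or take in membrane indiscriminately? It would have to cause gross injury within 30 minutes. A sulfonated peptide conjugate crosses membranes poorly, and 1 µM DOTA cannot appreciably deplete the roughly millimolar calcium and magnesium in medium. Somatostatin signalling can suppress secretion and growth, but slower growth would not matter on this timescale. Rapid internalisation is just what an octreotate agonist should cause.

Next I consider the dye, which is present only in the treated cells and travels with the receptor. Leakage into the GFP channel could inflate the vesicle signal, but this dye emits well to the red of GFP, and sequential acquisition with a normal green bandpass should leave very little. Energy transfer could dim GFP, but with the usual cytoplasmic tag, the two sit on opposite sides of the membrane, making it weak. Neither could plausibly create a sevenfold change in share.

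Finally I think about washing and fixation. Formaldehyde can dim GFP and cause some blebbing, but both groups receive it, and uniform dimming cancels in a fraction. Brief washes leave little time for recycling. Endosomal acidity should not hide the signal either, since the tag faces the cytosol and fixation largely collapses pH gradients.

I would report a 60 percentage point increase in the intracellular share of receptor–GFP, from 10% to 70%, after 30 minutes with 1 µM probe at 37 °C, with uncertainty calculated across the three days. If you also want it relative to the initial surface pool, that is 60/90, or a net redistribution of about 67%.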